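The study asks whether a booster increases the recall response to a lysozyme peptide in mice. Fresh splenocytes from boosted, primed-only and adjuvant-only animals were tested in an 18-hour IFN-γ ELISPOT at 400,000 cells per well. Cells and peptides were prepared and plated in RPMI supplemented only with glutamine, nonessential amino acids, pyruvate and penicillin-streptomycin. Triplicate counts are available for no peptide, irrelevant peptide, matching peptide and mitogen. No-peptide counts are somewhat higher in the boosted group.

The analysis will use ordinary background subtraction. Raised background in one group calls for a comparison of media when cells have been cultured in a proprietary or protein-supplemented formulation, because one immunization may prime cells that respond to an ingredient. These cells were prepared and assayed in base RPMI with no serum, albumin or serum substitute. That source of stimulation is absent, and no repeat in a second medium is needed.

1. Well images will be inspected with group labels concealed. Damaged wells will be excluded with a recorded reason, and wells too crowded to count will be flagged as above range.
2. Each animal's mitogen wells will be checked to confirm that its cells could respond. Failed samples will be reported as technical failures.
3. Triplicates will be averaged within each animal and condition. The mouse is the unit of analysis, since replicate wells share one spleen.
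4. The specific response will be the matching-peptide mean minus the same animal's no-peptide mean. Multiplying by 2.5 will give spots per million splenocytes.
5. Irrelevant-peptide counts will be compared with no-peptide counts to check specificity. Adjuvant-only mice will show whether the lysozyme peptide induces spots without priming.
6. The primary comparison will be the difference in mean specific response between boosted and primed-only mice, with a two-sided Welch test and a 95% confidence interval. Individual values will be plotted, and a rank-based test will be added if they are strongly skewed.
7. No-peptide counts will be shown separately for all groups so that readers can see what was subtracted.

The boosted group's higher background will be described as IFN-γ secretion without added peptide. It is compatible with recent activation in the animal, although these counts alone do not prove that. The conclusion about the booster will rest on the subtracted responses.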